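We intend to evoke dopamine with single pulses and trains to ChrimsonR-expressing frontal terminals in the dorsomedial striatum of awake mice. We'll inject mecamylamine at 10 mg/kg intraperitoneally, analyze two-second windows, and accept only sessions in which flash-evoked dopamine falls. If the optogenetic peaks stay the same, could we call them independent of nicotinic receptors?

A misplaced injection is the usual suspect, but your flash criterion covers that. What remains is that you'd infer independence under conditions that may let a fraction of the receptors do the whole job. Undemanding tests hide partial losses, as when cold detergent leaves even weakly anchored proteins in their membrane patches.

Direct terminal stimulation may be your undemanding test, though that isn't established. Either way, your claim would be a false negative, because systemic mecamylamine can suppress sensory dopamine and spare these peaks. Don't count on the single pulses to protect you.

Infuse at the recording site through an optofluid cannula instead, using 2 µg/µL at 0.06 µL/min for ten minutes. Calculate the percentage of baseline remaining, and compare it with saline within mice. Expect a loss of around 60% at each pulse number.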